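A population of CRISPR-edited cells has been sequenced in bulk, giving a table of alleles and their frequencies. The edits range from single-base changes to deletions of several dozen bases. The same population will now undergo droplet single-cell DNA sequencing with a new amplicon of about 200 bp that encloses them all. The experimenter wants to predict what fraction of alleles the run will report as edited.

Plan on the bulk small-indel frequency alone. To derive it, split the edited fraction E into E × L, carrying deletions over roughly 40 bp, and the remainder, E × (1 − L). Calling an allele requires enough reads within its cell, which intact primer sites do not guarantee. Greatly shortened products may be recovered too weakly. If those alleles are scored as unedited, the first term disappears, leaving E × (1 − L). This approximation has little validation, so check long-deletion recovery by running both assays on one population.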